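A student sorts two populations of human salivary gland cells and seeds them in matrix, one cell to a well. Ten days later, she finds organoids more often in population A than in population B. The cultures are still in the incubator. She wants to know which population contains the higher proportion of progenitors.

**1. Do her counts show that A has more progenitors?**

No. B could contain just as many, whose clones stay too small to see.

**2. How can she find out?**

She should dissociate every well, including those that look empty, and replate each separately under colony conditions that suit both populations. Colonies from apparently empty wells reveal the undercount, which she must measure for this tissue.

**3. What should she report?**

Frequency is colony-yielding wells divided by wells tested. Output per clone, reported separately, is colonies divided by the fraction replated.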